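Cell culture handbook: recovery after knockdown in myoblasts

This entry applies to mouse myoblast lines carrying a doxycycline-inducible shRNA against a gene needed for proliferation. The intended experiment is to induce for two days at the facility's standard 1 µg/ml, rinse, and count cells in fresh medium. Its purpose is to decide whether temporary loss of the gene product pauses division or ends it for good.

1. Titrate doxycycline in threefold steps from 0.03 ng/ml to the standard dose, which may be excessive. One trypanosome RNAi line arrests fully at 300 pg/ml and regrows after a 12-hour pulse, though myoblasts could require considerably more.
2. Rinse half the wells after the pulse, leaving the rest to verify sustained arrest.
3. Follow counts and target mRNA for at least three days, because stalled growth alone cannot establish that knockdown has ended.
4. Adopt the lowest fully arresting dose, and score permanence only after target mRNA returns.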